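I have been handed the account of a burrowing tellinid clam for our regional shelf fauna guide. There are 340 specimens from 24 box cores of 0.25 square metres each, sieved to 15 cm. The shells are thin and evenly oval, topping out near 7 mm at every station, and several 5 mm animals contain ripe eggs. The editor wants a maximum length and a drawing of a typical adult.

Before choosing a shell to draw, I need to know whether a bigger one could have reached our sieves. Agreement among stations is little comfort, since we discarded the deeper sediment everywhere. The eggs show only that these clams breed at 5 mm, and they may grow and change outline afterwards.

We covered 6 square metres. With no large clams caught, the 95% upper density limit is roughly 3/6, or one per two square metres. That assumes they are not clumped, and applies only to the top 15 cm.

My priority is therefore to borrow dredge or trawl lots that came up full of sediment, including large tellinids filed under other names. I will link candidates through larval shell characters or DNA, list sizes by gear, and plot height/length against length.

The concern rests on a few thyasirid observations and may not carry over to this clam. If deep hauls also stop near 7 mm, I will call it small. If none exist, I will give observed maximum and ripe size separately and caption the drawing "largest specimen examined; full-grown size and form unconfirmed."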